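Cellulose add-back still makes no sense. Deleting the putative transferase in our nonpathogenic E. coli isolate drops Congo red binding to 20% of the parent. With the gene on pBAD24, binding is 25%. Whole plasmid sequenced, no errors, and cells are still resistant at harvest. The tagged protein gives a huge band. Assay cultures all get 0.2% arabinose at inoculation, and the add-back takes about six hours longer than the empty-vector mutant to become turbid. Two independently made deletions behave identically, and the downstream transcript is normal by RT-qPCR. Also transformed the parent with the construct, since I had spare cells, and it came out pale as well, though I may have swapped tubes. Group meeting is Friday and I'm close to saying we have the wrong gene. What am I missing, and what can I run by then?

My best bet is that you have the right gene and are overexpressing it. Too much transferase can mimic the deletion. The huge band, six-hour lag and pale parent all fit: excess protein could stress the membrane or disrupt the synthase complex. Two matching deletions and a normal downstream transcript make a secondary mutation or polarity unlikely.

Before Friday, I'd run these together:

- Retransform parent and mutant with construct and empty vector, selecting with 0.2% glucose. If the parent turns pale only with the induced construct, it wasn't a tube swap, and failed rescue at that dose is uninformative.
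- Wash glucose-grown starters and test all four at 0, 0.0002, 0.002, 0.02 and 0.2% arabinose. Leak alone may rescue, so omit glucose, which suppresses it. Harvest at comparable growth phases and normalise binding to biomass. Read the uninduced cultures first: reproducible rescue there counts as complementation, even if induction abolishes it. Use the lowest dose that rescues without a lag.
- Spot the same series on glucose-free Congo red and calcofluor plates under your usual conditions, since Congo red also binds curli.

Low arabinose can give a mixture of on and off cells, so rescue may be partial. If growth recovers but binding doesn't, suspect the tag. The fallback is the untagged gene under its own promoter, on a low-copy plasmid or in the chromosome, so order those primers now.

On Friday, I'd say that the deletion phenotype is reproducible and complementation is unresolved because of apparent overexpression toxicity.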